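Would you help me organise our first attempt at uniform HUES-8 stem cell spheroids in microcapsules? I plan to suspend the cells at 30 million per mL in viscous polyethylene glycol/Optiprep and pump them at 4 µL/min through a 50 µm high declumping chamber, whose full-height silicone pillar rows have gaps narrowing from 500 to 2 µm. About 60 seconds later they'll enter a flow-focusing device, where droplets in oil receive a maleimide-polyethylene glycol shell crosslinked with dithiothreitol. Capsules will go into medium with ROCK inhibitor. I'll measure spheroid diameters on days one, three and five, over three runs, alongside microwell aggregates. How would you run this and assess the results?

The first check is whether cells can pass through the declumping chamber. Dissociated human embryonic stem cells are roughly 10 to 15 µm across, with a nucleus occupying much of that width. The final gaps are 2 µm, and full-height pillars leave no route over the top. These rows will act as a filter even for single cells.

At 30 million per mL and 4 µL/min, 120,000 cells arrive each minute, amounting to roughly 0.1 to 0.2 µL of cell material. That would fill a few square millimetres of a 50 µm high chamber every minute, so the fine rows should block within seconds to minutes. The pump will then raise the pressure until cells rupture, pillars deform or a seal leaks. Released DNA will worsen the blockage. Ordinary fluid shear is a lesser concern, since brief passage through gaps several cell diameters wide is usually tolerable at this flow. ROCK inhibitor can limit dissociation-induced apoptosis but cannot rescue crushed cells.

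As designed, the likely result is a clogged chamber and mostly empty or debris-containing capsules, with few spheroids. The chamber should be remade with final gaps of roughly 30 to 50 µm, or bypassed using a freshly dissociated suspension passed through a 40 µm strainer. Before encapsulation, a full-length trial should compare inlet and outlet cell concentration, viability and clump size while monitoring for accumulation. ROCK inhibitor should be present from dissociation onwards, and capsules should be washed promptly out of oil and dithiothreitol. Early, middle and late fractions can then be checked for loading, with roughly 400 cells expected in a 300 µm core. On days one, three and five, report diameter, its coefficient of variation, viability and the fraction of all capsules containing one spheroid, against microwells seeded with matching cell numbers, and confirm pluripotency markers at the end.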